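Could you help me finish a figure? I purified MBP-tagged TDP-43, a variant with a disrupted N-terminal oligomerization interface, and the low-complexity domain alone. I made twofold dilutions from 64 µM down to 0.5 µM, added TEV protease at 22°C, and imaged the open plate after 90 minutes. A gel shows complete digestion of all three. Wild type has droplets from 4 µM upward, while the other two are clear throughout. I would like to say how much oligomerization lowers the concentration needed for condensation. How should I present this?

Repeat the series in sealed chambers and compare all three proteins after at least 12 hours. Weakly interacting prion-like constructs can stay clear for 10 to 12 hours after losing their tags, even at concentrations that eventually give droplets. Your variant's threshold could therefore lie below 64 µM, and a claim of "more than sixteenfold higher" would be unsupported. For now, write that neither weak construct had droplets at 90 minutes and that their thresholds are undetermined.

Here is how I would run the repeat.

1. Concentrate the two weak constructs with MBP still attached, and extend their series to at least 300 µM if they tolerate it. Keep the buffer identical for all three.
2. Add TEV, seal immediately, and hold at 22°C. Start with fresh samples, because evaporation will have changed the concentrations in your open plate.
3. Confirm digestion in parallel aliquots, including the most concentrated ones. A finished digest does not mean that condensation has finished, and neither does a monomeric size-exclusion peak.
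4. Image everything at one common time, 12 hours or later, chosen to suit the slowest protein. Use earlier pictures only for kinetics.
5. Look again at about 24 hours. If droplets have reached lower concentrations, keep waiting and move the comparison later. Check that the objects are round droplets, since fibrils and aggregates must not count.
6. Give each threshold as the interval between the highest clear concentration and the lowest with droplets, along with the time, temperature and buffer.

Label these as apparent thresholds unless you demonstrate equilibrium, for instance with a supernatant concentration that is steady over time and independent of total protein. Slow nucleation is the likely reason for such delays, but that is an inference, and the 12-hour guideline rests on limited evidence. Your second round of images will help show whether it suits these proteins.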